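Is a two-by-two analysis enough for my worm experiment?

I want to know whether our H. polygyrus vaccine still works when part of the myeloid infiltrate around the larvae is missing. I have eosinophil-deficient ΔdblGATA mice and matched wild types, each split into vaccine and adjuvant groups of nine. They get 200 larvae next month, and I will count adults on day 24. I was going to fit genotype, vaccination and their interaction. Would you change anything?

Your design is suitable, so go ahead with all four groups.

I would change it if the mice had impaired monocytes or macrophages. Unvaccinated CCR2 knockouts, for instance, can die with gut bleeding as larvae return to the lumen at days 7–9. That calls for a pilot, early samples and a comparison that can do without them. Your mice lack eosinophils, a deficiency for which similar deaths have not been reported, so there is no reason to spend animals on those extras.

1. Challenge all groups from one larval batch, mixing the order of dosing. Follow your normal welfare checks and account for every mouse.
2. On day 24, count luminal adults with the samples coded. Check that the wild-type adjuvant group carries a solid infection.
3. Inspect the gut wall and record live worms there separately. This matters particularly in your strain, because vaccinated mice without eosinophils can empty the lumen while retaining some living worms in the tissue.
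4. Verify that eosinophils are missing from the intestine by histology or flow cytometry.
5. Fit genotype, vaccination and their interaction. A negative binomial model usually suits overdispersed worm counts, although a group made up entirely of zeros will need a method that can handle it, such as a penalised fit.
6. Work out protection within each genotype as 1 − (vaccinated mean / adjuvant mean), using that genotype's own controls. Plot the individual counts and give confidence intervals.

An interaction showing a weaker vaccine effect in the mutants would support a contribution from eosinophils. Strong protection in both genotypes would mean that they are dispensable for clearing the lumen, and the wall counts will tell you whether any worms escaped killing. A nonsignificant interaction with a wide interval leaves the question open.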